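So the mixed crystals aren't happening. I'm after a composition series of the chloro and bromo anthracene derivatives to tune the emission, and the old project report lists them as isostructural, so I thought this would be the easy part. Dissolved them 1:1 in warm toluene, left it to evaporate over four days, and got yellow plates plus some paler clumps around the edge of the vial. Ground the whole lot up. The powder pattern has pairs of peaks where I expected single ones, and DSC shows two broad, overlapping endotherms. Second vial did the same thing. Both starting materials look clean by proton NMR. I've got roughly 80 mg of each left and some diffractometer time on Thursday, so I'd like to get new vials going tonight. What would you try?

I'd crystallise faster, in the dark. Slow evaporation can deposit the less soluble compound first and leave the other at the rim, giving two compositions even when a solid solution is possible. Limited miscibility is next likeliest, followed by pale photodimers or oxidation products.

1. Run an NMR of the ground product tonight. New signals suggest decomposition, so use degassed solvent as well as foil.

2. Overlay its powder pattern with those of both pure compounds. Peaks shifted inwards mean some mixing, while unshifted peaks mean separate phases. Check the report's CIFs too, since similar cells don't guarantee identical packing, and toluene may give different polymorphs.

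3. Dissolve 5 mg of each in minimal hot toluene, cool quickly with stirring, and filter before it dries.

4. Grind 10 mg of each with a few microlitres of toluene for 20 minutes, then slurry half in a capped vial until Thursday, keeping solid present. Slurry 5 mg of each pure compound as controls.

On Thursday, a single set of intermediate peaks means you can extend that method across the series. If the slurry still shows pairs, suspect a miscibility gap and try 10:90 and 90:10, seeded with the major component. A few percent of dopant may shift the emission anyway. If plates and clumps reappear, analyse them separately.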